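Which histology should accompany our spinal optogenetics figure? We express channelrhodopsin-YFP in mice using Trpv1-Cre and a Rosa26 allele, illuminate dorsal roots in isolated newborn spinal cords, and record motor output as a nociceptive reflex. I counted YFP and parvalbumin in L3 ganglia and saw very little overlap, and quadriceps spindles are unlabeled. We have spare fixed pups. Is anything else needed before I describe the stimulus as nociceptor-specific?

Yes, check the trunk. Some proprioceptors express Trpv1 before birth, so your light may also excite back muscle afferents that contact motor neurons directly. Limb proprioceptors are a molecularly distinct group and dominate L3, which makes your controls look reassuring either way.

Measure the YFP-positive fraction of parvalbumin/Runx3 cells at T6-T9, inspect erector spinae spindles, and count YFP/VGLUT1 boutons on median versus lateral motor column neurons. Labeling there rules out "nociceptor-specific," although anatomy alone cannot tell you how much those afferents contribute to your recordings.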